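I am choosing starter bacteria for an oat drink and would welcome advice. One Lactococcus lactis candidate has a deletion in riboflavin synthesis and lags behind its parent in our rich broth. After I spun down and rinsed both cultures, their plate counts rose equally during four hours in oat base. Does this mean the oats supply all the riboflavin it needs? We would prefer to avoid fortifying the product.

The oats may be sufficient, but four hours of growth could also run on flavins acquired in broth. These stay inside rinsed cells and work catalytically until division dilutes them too far. Even a strain that struggles in broth can have enough for a while under different conditions.

Make the starter arrive with little to spare. After verifying its riboflavin requirement in defined medium, select a concentration that caps culture density without killing cells. Raise candidate and parent on both that concentration and a generous one. Inoculate all four cultures into plain and fortified oat base, working out the fortification dose independently. Plate over many generations, transferring to fresh base if necessary, and sum log2(final count/starting count) across passages.

Should the depleted candidate keep up in plain base, it can do without that synthesis step. Should it alone falter, and recover with fortification, your first test probably ran on reserves. If fortification fails, check for starvation injury or poor uptake. Support for this effect comes from another organism, so test before changing your recipe.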